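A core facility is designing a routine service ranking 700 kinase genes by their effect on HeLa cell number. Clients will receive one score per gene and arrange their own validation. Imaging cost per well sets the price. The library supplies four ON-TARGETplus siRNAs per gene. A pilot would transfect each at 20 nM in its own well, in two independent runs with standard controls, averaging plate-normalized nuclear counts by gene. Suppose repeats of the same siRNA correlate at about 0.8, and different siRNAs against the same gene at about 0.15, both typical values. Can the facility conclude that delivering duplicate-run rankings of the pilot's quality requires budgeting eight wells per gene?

Let's set the variance of a single well to one. The correlations then assign about 0.15 to the shared gene effect, 0.65 to reproducible effects peculiar to each siRNA, and 0.20 to measurement noise. Two siRNAs against one gene differ in potency and in seed sequence, so much of that 0.65 is probably off-target activity, despite the chemical modification. Repeating a well reproduces it faithfully.

With four siRNAs run twice, the gene's share of the score variance is 0.15 divided by the sum of 0.15, 0.65/4 and 0.20/8, or about 0.44. If we use each siRNA once, we get 0.41. The second four wells buy very little, because the benefit comes mainly from averaging different sequences.

Do those sequences need separate wells? Separate results would help clients judge individual hits, but we deliver only one score and they arrange validation. We could pool all four at 20 nM total and run the pool twice. If pooling merely averaged their effects, the noise term would rise to 0.10 and our figure would be 0.36, somewhat worse at a quarter of the imaging cost.

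However, pooling also changes the treatment. Each seed is now present at 5 nM, while the intended transcript still faces 20 nM, and knockdown often approaches that of the better members. We would need only about a 20% larger gene effect, with other terms unchanged, to match the eight-well design. That is plausible, although labs report mixed results on whether pools score genes as well as separate siRNAs do. Competition among siRNAs or persistent seed effects could prevent it, and correlations from single siRNAs cannot tell us which will happen.

So we cannot conclude that eight wells are required, and budgeting that way risks up to a fourfold overprice. We should add duplicate pooled wells to the pilot before setting the price, comparing both formats against independent HeLa gene-fitness data, since repeat agreement alone would reward reproducible off-target effects.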